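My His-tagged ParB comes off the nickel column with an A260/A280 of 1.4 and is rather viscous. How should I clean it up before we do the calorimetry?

That's nucleic acid, mostly DNA given the viscosity, as clean protein should read about 0.6. I'd use nuclease, a high-salt nickel wash, heparin and then gel filtration.

Dialyse the eluate into 25 mM Tris pH 8, 150 to 200 mM NaCl, 2 mM MgCl2 and 5% glycerol, with Benzonase at 25 to 50 U/ml, overnight at 4 °C. High salt inhibits the enzyme, but raise it to 300 mM if ParB clouds. Rebind to nickel, wash with 20 column volumes containing 1 M NaCl and 20 mM imidazole to strip off the fragments and nuclease, and elute.

Dilute to about 100 to 150 mM NaCl just before loading onto heparin, then run a gradient to 1 M. Nucleic acid mostly flows through while ParB binds. Pool fractions with a ratio of 0.7 or below and finish on Superdex 200. If the ratio stays high, try precipitating the nucleic acid with about 0.1% polyethyleneimine in 1 M NaCl, testing a small aliquot first. Recover ParB from the supernatant with ammonium sulfate to leave the polymer behind. Next time, adding nuclease at lysis and the salt wash on the first column should save you a day.

For ITC, dialyse into something like 25 mM HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2, and make up the ligand in that same dialysate. If you need a reductant, use TCEP, as DTT disturbs the baseline. Around 20 to 50 µM protein with tenfold more ligand in the syringe is a reasonable start, with a ligand-into-buffer control. For nucleotide binding, CTPγS or CDP avoids the heat of CTP hydrolysis.

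Remeasure the concentration after cleanup, because your current A280 is badly inflated, particularly if your ParB lacks tryptophan. If you'll be titrating parS DNA, first incubate some with the final protein and magnesium, and check on a gel that no nuclease has carried through.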